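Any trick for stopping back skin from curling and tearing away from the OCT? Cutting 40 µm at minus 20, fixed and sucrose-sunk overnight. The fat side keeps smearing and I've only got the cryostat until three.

Go colder, because fat is still soft at minus 20. Set the chamber and specimen head to about minus 30, and put the block on dry ice for five minutes while they cool. Give it ten minutes to equilibrate on the head, with a fresh blade, your brushes and the anti-roll plate chilling too. If the fat still smears, try minus 35 or a short burst of freezing spray. If the OCT cracks, warm up two or three degrees.

Turn the block so the skin strip is roughly perpendicular to the blade edge, with a slight tilt, so the blade doesn't hit the whole skin and OCT boundary at once. Trim past the damaged face in 10 µm steps, wipe off any grease, and cut slowly and steadily. Guide the leading OCT edge with a cold brush, stop just short of finishing the cut so the section stays anchored, and flatten it before collecting on a room-temperature charged slide. Dry the slides for an hour before staining.

If that hasn't worked within twenty minutes, cut at 50 to 60 µm and drop the sections, curled or not, into PBS. Fixed skin this thick usually relaxes as the OCT dissolves, and you can stain it free-floating. That's your surest way to have sections by three, and they'll keep for a couple of weeks at 4°C with 0.02% azide.

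If the fat cuts cleanly but the skin still pops out, the likely cause is a film of sucrose or air trapped in the hair. Save that block for re-embedding after your slot. Thaw it, clip the hair, trim any fat you don't need and blot well. Soak it for two hours in equal parts OCT and 30% sucrose, then 30 to 60 minutes in pure OCT, and freeze it on edge with a generous border.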